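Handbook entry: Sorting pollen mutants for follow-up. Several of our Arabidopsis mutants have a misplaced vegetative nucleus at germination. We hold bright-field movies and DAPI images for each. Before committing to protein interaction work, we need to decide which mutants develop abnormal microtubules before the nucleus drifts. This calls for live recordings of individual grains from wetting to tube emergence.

1. Transform wild type with LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain that labels grains and tubes. This choice governs the whole classification. Tagged tubulins stay largely diffuse in grains, even under native promoters in their own mutants, so normal and defective arrays would look alike. EB1 fusions also fail.
2. Make a moderately fluorescent line homozygous, requiring filaments at both stages. A labelled tube does not guarantee a labelled grain.
3. Compare it with anti-β-tubulin staining of wild-type pollen and discard lines with excess bundling. Experience elsewhere is mixed, so we need our own evidence.
4. Confirm normal germination, tube growth rate and fertility, to exclude marker side effects. These cannot replace staining, since tubes grow almost normally without microtubules.
5. Apply 1.5 μM oryzalin for about 15 minutes. Genuine microtubules should vanish.
6. Cross that insertion, together with H2B-GFP for the vegetative nucleus, into each mutant, so all genotypes share one reporter.
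7. Record which defect appears first. Do not score diffuse signal in dry grains as a defect, because it is normal before hydration.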